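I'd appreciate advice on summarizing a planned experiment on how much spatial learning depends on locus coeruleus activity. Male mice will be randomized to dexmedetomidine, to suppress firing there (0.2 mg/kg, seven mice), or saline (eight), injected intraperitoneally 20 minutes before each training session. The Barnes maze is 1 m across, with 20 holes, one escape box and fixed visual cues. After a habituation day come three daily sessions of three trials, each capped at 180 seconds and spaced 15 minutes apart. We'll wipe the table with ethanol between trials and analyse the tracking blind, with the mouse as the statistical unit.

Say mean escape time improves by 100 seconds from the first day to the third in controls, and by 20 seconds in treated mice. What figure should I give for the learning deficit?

The dose is what stands out. At 0.2 mg/kg, dexmedetomidine is strongly sedating in mice, and it also lowers body temperature and heart rate. Your trials run from about 20 to 60 minutes after injection, well within that effect.

Could impaired movement alone produce your result? It easily could. Escape time depends on a mouse being willing and able to walk, and only the treated group is sedated, on every training day. Many of those mice will probably sit still and reach the 180-second cap, which would flatten their curve whatever they remembered. They will also get less experience of the maze. Randomization and blinding cannot correct this, and counting errors won't either, since a mouse that barely moves visits few wrong holes.

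You therefore shouldn't give any figure for a learning deficit. The arithmetic yields 80 seconds, or 80%, less improvement, but that can only be reported as a drug effect on escape performance, alongside speed, immobility and the proportion of capped trials.

Before running this, pilot much lower doses to see whether any preserves movement and escape to a visibly cued box, and add a drug-free probe trial. A probe alone won't rescue the present dose, because the mice would still have trained while sedated. Since systemic dexmedetomidine also acts on α2 receptors elsewhere, targeted chemogenetic or optogenetic inhibition, with the same movement checks, would better test the role of the locus coeruleus.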